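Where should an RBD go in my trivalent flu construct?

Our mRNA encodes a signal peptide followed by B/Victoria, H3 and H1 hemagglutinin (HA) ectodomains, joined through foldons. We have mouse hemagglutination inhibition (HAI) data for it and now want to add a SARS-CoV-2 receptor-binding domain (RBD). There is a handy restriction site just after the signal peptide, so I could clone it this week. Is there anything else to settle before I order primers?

Skip that site and build signal peptide, B, H3, H1, RBD. B HA tends to raise weaker HAI responses when another antigen precedes it, even with a foldon on each side and generous spacing. A leading RBD can also cost you H3 titer, although H3 keeps the same neighbors. You would probably gain nothing in return, since RBD raises similar binding IgG from either end.

Keep the whole ectodomains and attach RBD to H1 through a foldon flanked by glycine-rich linkers. About 37 residues after each foldon is a reasonable default. Having three foldons in the chain is fine.

Confirm that cells secrete the full-length protein, then immunize mice with the old and new constructs side by side. Run HAI against all three strains. For each, subtract the old construct's mean log2 titer from the new one's, raise 2 to that power, and report this ratio with its confidence interval.

That check matters because the evidence is narrow. B HA may need a free N-terminus to fold properly, but that explanation is untested.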